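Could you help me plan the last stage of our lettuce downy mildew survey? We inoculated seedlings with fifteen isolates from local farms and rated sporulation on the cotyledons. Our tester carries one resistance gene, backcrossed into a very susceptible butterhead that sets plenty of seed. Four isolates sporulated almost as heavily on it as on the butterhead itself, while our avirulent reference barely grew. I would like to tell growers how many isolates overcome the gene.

Before giving a number, confirm those four on another host carrying the same gene. A plant's genetic background can weaken a resistance response until an avirulent isolate looks virulent. Because this can affect some isolates and spare others, your clean reference does not validate the tester.

First, obtain verified, homozygous seed of a line known to express the gene strongly, with no other resistance genes, together with its susceptible parent.

Next, inoculate both lines and your present tester with the four isolates, several known avirulent isolates and a virulent one. Rate individual seedlings early and again at your final reading, setting cutoffs from the references. Repeat any test in which the parent is not fully diseased.

Count an isolate as virulent if it sporulates about as freely on the strong line as on the parent. If it is clearly restricted there, count it as avirulent. Meanwhile, report four undetermined isolates.

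This precaution rests on limited evidence from canola blackleg. Running your two testers together will show whether it matters in your lettuce.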